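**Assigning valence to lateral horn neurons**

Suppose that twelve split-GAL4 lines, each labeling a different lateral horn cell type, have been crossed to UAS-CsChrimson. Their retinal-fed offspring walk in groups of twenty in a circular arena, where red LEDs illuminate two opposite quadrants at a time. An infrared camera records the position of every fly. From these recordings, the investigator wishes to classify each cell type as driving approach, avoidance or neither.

A preference score contains the flies' response to the light itself as well as their response to activation of the target neurons. Empty split-GAL4 flies, whose hemidrivers lack enhancers, can be reproducibly attracted to red light when carrying the effector, even when empty conventional GAL4 flies are not. Testing against zero credits all of that attraction to the neurons. Neutral cells then look attractive, and a line scoring exactly zero may be driving avoidance. Neither extra trials nor swapping the lit quadrants removes this bias, so the baseline must be measured.

1. Cross the empty split-GAL4 driver to the same CsChrimson stock. Use both empty hemidrivers, ideally at the experimental insertion sites. This choice matters most, and neither empty GAL4 nor retinal-free flies can substitute.
2. Interleave control and experimental groups, with identical rearing, retinal feeding and illumination.
3. Allow 30 seconds each for acclimation, light, rest and light in the other quadrants.
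4. Calculate PI = (flies in light − flies in darkness) / total flies. Average the final five seconds of both lit periods, giving one value per group.
5. Calculate ΔPI = mean experimental PI − mean control PI. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n its number of independent groups. Correct for the twelve comparisons.
6. Interpret reliably positive differences as relative approach and reliably negative ones as relative avoidance. Conclude that there is no meaningful effect only if the confidence interval fits inside a margin set in advance.

Plot the genotypes' time courses together and check the baseline across days. Confirm hits with other drivers, ideally in another arena, and examine brain and nerve cord for stray expression.

Evidence for the control's attraction is limited, and its cause and usual size are unsettled. If your own matched control sits tightly at zero, the two analyses will largely agree.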